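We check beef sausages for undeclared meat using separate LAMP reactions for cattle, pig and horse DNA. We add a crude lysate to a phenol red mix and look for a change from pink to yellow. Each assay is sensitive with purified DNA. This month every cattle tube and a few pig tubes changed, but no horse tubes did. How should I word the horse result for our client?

Call it "not detected by colour, unconfirmed" until you have retested the samples by qPCR or buffered LAMP. Phenol red reports acidity, and in sausage lysate one primer set may amplify without acidifying enough to turn yellow. Neither clean standards nor the cattle reaction excludes that. Confirm the pink pig tubes too.

Then check your own matrix by spiking beef-only sausage with replicate tenfold dilutions of each meat. Compare colour, a gel of those reactions, and qPCR. A ladder from a pink tube exposes missed amplification. Drop confirmation only for targets whose colour limit matches qPCR.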